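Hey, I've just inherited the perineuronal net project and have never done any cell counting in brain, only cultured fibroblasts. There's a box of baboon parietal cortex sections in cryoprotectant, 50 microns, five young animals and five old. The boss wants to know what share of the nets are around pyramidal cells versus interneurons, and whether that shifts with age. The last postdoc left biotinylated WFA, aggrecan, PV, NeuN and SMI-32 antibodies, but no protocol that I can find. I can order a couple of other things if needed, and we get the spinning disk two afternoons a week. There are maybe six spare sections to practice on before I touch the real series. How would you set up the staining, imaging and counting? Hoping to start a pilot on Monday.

I'd pilot WFA, PV, NeuN and SMI-32 on two spares. Check antibody hosts, then order SATB2 (an excitatory marker), cross-adsorbed secondaries, fluorescent streptavidin and TrueBlack, since lipofuscin could mimic an age effect.

- Wash out cryoprotectant and block free-floating in 5% serum with 0.3% Triton. Incubate with WFA (1:500) and primaries (start around 1:1000) for 48 hours at 4°C, then secondaries and streptavidin for three hours at room temperature. Quench last, and include an old no-primary, no-WFA control.
- Image pia-to-white-matter strips at 40x with one micron steps and fixed settings, checking penetration.
- Count blind using optical disectors, about 200 nets across five evenly spaced sections per animal, and compare per-animal percentages.

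Score PV, SMI-32, both or neither. SMI-32 also labels some large multipolar cells, probably interneurons. Before calling netted cells pyramidal, require an apical dendrite pointing toward the pia and confirm nets around SATB2 cells on another spare. SMI-32 misses many pyramidal cells, so substitute SATB2 throughout if many remain ambiguous. Use aggrecan if WFA is faint.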